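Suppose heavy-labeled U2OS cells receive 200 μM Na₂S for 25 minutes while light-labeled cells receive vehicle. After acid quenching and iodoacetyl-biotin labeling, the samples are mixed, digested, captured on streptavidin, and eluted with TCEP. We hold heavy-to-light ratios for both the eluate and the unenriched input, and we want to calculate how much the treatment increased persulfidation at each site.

Let b be a site's basal persulfide amount, d the net amount added by treatment, and m the heavy-to-light mixing ratio. With equal recovery and unchanged protein abundance, the eluate ratio is R = m(b + d)/b.

The median ratio of non-cysteine input peptides estimates m, giving R/m = 1 + d/b. The eluate median cannot substitute, because it contains any widespread response.

Identification requires only sufficient b, so it proves nothing about d. Nor does adding Na₂S guarantee positive d, since sulfide cannot directly convert a reduced thiol. After a brief pulse, d can be negligible almost everywhere, making R/m about one.

However, a failed enrichment that recovers only background also gives one. Separating these explanations requires a condition where d should be large. Hence we pilot Na₂S alongside Na₂S₄ at matching dose and time, each against vehicle. If most polysulfide ratios exceed 1.3, flat sulfide ratios support undetectable induction. Two flat distributions call for troubleshooting.

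The algebra cannot predict d in U2OS cells, so we must measure it. Laboratories differ, and sulfide exposures of 1 to 24 hours can raise total persulfidation elsewhere. The cause of that contrast is untested.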